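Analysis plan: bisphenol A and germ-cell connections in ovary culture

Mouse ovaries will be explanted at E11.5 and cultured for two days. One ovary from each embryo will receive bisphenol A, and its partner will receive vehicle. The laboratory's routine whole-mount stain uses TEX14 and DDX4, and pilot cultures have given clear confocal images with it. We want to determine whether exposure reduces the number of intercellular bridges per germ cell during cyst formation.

**Rationale.** Bridges will be identified by RacGAP, with TEX14 recorded separately as a measure of maturity. In vivo, TEX14 coverage grows from around half of bridges at E12.5 to around nine-tenths at E14.5. Our endpoint falls within that window, so a treatment that merely delayed TEX14 accumulation would appear to remove bridges under the routine stain. Requiring both markers would have the same effect.

**Imaging.** Explants will be co-stained for RacGAP, TEX14, DDX4 and a membrane marker. Since bridges are about 1 µm wide, z-steps will not exceed 0.5 µm.

**Scoring.**

1. A scorer unaware of treatment, and with the TEX14 channel hidden, will count RacGAP rings and side-view bars joining two germ cells (B). Each will be confirmed in three dimensions against the membranes to exclude ordinary midbodies and remnants.
2. The scorer will then display TEX14 and rate each listed bridge as absent, partial or complete. Partial and complete bridges together make up T.
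3. Germ cells (N) will be counted within the same volume.

**Outcomes.** The primary outcome is B/N, also expressed as 2B/N connections per cell. The secondary outcome is T/B. Both will be compared between the paired ovaries of each embryo.

**Interpretation.** Lower B/N will be reported as fewer bridges per germ cell. Lower T/B with similar B/N will be reported as reduced maturation. The routine readout cannot separate these outcomes, because T/N = (B/N) × (T/B).

**Checks and limits.** Nearly all TEX14-positive bridges should show RacGAP, and staining will be reviewed if they do not. The in vivo fractions are supported by little evidence and may not hold in culture, so T/B will be measured in both arms. Staining will not show whether RacGAP-only rings are open or lasting. If exposure does reduce bridges, we will examine membranes for other openings before concluding that the cells have separated.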